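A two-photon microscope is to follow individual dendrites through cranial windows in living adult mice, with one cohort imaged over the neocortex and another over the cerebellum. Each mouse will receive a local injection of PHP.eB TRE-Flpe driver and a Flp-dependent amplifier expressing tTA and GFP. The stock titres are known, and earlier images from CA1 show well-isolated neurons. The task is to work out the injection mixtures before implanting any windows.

A cell receives driver copies in proportion to dose, and its Flpe supply is roughly those copies times the leak per copy. Fluorescence requires that supply to recombine an amplifier and ignite feedback. Uptake and leak vary by cell type, so the required driver varies too: start near 1:300 driver:amplifier for cortex and 1:30 for Purkinje cells, against 1:1,000 or less for CA1.

Because ignition needs both vectors, diluting both reduces it nonlinearly. Therefore fix amplifier at 60% of the volume, and check these provisional ratios with threefold more and less driver.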